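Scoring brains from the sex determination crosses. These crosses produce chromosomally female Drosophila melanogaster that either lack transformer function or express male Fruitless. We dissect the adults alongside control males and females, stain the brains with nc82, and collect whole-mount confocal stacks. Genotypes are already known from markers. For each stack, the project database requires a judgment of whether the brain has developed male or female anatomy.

Base the score on the protocerebral ring, arch and lateral junction, viewed directly in raw slices. The male-enlarged regions together are about 40% bigger in normal males, and they separate the sexes more cleanly than the customary antennal lobe glomeruli. Standard compartment measurements miss them because they do not follow compartment borders.

1. Stain for two to three days at 4°C in each of the primary and secondary antibodies, because deep landmarks need even labeling.
2. Study control males and females slice by slice at matching depths, so that a change of plane is not mistaken for a change of size.
3. Inspect the ring encircling the mushroom body peduncle, the arch above the central complex, and the junction where they meet. Their expansion in males is your strongest evidence.
4. Check the pars intercerebralis region at the dorsal midline, which is also visibly larger in males.
5. Consult DA1 and the medial gamma lobe tips only to corroborate male enlargement. Largely disregard female-enlarged regions, whose differences are smaller and less consistent.
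6. Score fresh controls blind before scoring mutants, since evidence for visual scoring comes from one laboratory. Expect almost no mistakes. Repeated errors call for checking landmarks, dorsal damage and antibody penetration.
7. Record the result as anatomical sex. Females mutant for transformer look fully male, but females expressing male Fruitless also look male with only about a quarter more volume in these regions. A male score therefore does not prove complete masculinization.
8. When degree matters, nonrigidly register about 40 controls per sex to a template averaged from both sexes. Run voxelwise t tests on the Jacobian determinants, which measure local volume, and set the threshold by permutation for a brain-wide error rate of 0.05. Total each brain's volume within the male-enlarged mask, validating on independent controls before measuring mutants.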